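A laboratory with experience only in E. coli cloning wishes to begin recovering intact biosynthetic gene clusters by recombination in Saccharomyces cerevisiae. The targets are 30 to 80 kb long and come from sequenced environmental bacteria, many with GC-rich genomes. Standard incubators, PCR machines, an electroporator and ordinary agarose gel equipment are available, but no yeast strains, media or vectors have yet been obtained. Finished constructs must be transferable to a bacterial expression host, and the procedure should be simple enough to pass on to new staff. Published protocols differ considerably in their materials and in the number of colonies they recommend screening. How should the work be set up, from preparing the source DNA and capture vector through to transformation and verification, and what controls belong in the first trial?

I would use pCAP03 with yeast VL6-48N and the Kouprina and Larionov spheroplast protocol. This vector counterselects empty clones and conjugates into Streptomyces; other hosts need a matching backbone. Order Zymolyase, sorbitol, PEG 8000, 5-FOA and tryptophan dropout medium.

Extract DNA gently, without vortexing, and digest just outside the cluster and homology arms. Unique 50 bp hooks are cheapest but can fail on GC-rich targets, so I would place 1 kb arms either side of the whole pADH1-URA3 cassette. Remove any stuffer and linearize between promoter and URA3, so reclosed vector still dies on 5-FOA. Transform spheroplasts with 0.1 to 0.2 µg vector and 2 to 4 µg genomic DNA, plate in selective sorbitol top agar, and allow five days at 30 °C.

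Screen 48 colonies in pools, expanding to 200 if necessary, using GC-tolerant PCR for the middle and both junctions. Electroporate positives into DH10B and sequence whole plasmids.

Start with a 30 kb target and include no-DNA, linear-vector-only and circular TRP1 plasmid (without 5-FOA) controls.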